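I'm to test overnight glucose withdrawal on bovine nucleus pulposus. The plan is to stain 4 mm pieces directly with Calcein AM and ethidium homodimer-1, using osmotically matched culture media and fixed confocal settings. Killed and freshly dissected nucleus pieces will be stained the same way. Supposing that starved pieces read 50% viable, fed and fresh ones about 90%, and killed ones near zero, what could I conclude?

An osmotic effect is the first objection I'd expect, but the media are matched.

I would, though, be relying on dye travelling into tissue, and anything it fails to reach goes uncounted. Intact yeast can seem unable to oxidize a herbicide that their enzyme handles well, probably because little gets inside. In discs, the counterpart is dense outer annulus, where calcein probably penetrates poorly while ethidium still works, so healthy tissue can look almost wholly dead without collagenase.

That failure would drag down fresh tissue too. My fresh pieces, from the same region and equally undigested, would be reading 90%, which is exactly the condition under which direct staining is adequate. I'll keep the protocol as written and, if the result holds across discs, conclude that glucose withdrawal lowers nucleus viability.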